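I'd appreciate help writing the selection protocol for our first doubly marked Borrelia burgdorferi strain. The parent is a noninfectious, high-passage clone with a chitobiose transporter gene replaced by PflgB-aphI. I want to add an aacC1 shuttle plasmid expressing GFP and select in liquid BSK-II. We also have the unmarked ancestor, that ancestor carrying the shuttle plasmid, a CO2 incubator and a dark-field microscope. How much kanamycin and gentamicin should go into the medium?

The usual choice is to combine the standard doses, 200 µg/mL kanamycin and 40 µg/mL gentamicin, but your parent may grow in that mixture without taking up anything. PflgB-aphI can increase the minimum inhibitory concentration (MIC) of gentamicin roughly fourfold, to about 80 µg/mL. Keep kanamycin at 200, use at least 80 of gentamicin, and settle the exact dose before transforming.

1. Test the transporter mutant alongside the unmarked ancestor and the plasmid-bearing ancestor. The mutant matters most, because it is the strain your selection must stop.

2. Set up at least duplicate wells for final gentamicin concentrations of 0, 10, 20, 40, 80, 160, 320 and 640 µg/mL. Combine 100 µL of drug at twice the final strength with 100 µL of culture at 20,000 cells/mL.

3. Hold the plate at 34°C in 5% CO2 for four days or more. Inspect at least five dark-field views in each well, and score any motile spirochete as growth.

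4. Return the plate for several days and look for red medium turning orange or yellow. Each strain's MIC is the lowest concentration with neither a color change nor motile cells.

5. Select at or above the mutant's MIC and well below the plasmid-bearing control's. Expect aacC1 cells to tolerate several hundred µg/mL. Doubling the mutant's MIC, for example to 160 µg/mL, allows for the larger inoculum and longer incubation of a real selection.

6. Take a no-DNA sample through the whole selection at matching density, and confirm candidates by PCR. If you already have candidates from 40 µg/mL, passage them at the new dose next to the mutant before the PCR.

The doubled dose has not been validated in sequential transformations, and the expected MICs come from a single background in liquid. Let your own titration decide, and repeat it if you move to semisolid plates.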